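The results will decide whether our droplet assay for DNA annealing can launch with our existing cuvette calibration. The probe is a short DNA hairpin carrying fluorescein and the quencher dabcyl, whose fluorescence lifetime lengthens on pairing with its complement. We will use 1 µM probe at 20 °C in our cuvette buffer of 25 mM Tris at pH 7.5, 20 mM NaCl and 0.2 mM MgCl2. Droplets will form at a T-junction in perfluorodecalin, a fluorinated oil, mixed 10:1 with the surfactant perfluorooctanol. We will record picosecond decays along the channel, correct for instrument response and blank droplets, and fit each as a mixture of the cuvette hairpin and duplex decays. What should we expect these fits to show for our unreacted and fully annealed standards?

Using the cuvette calibration assumes that the probe stays in the same aqueous surroundings once it is inside a droplet. Can it escape into the oil? DNA is so highly charged that I can dismiss that. Could acidic surfactant impurities dim the fluorescein? Perfluorooctanol is roughly 0.4 M in the oil, so a 0.1% impurity would deliver about 0.4 mM at equal phase volumes, which the several millimolar of free Tris base would absorb.

Is the interface equally harmless? Perfluorodecalin is very unreactive, but perfluorooctanol presents small hydroxyl heads with no protective polymer layer, and dabcyl and exposed bases are hydrophobic. For an illustrative 50 µm droplet, 1 µM means about 40 million probes and 8,000 square micrometres of surface, or 200 square nanometres each. There is room for nearly all of them, and internal circulation keeps bringing them there. With only 20 mM NaCl and 0.2 mM magnesium, the short stem has limited electrostatic stabilisation, so adsorption could open it or pull dabcyl away from fluorescein.

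Would a small disturbed fraction show? The closed hairpin is dim, so yes. If opening brightens it twentyfold, disturbing just 5% of molecules supplies about half the photons. A fit restricted to two cuvette decays would assign most of that long-lived light to duplex, and any intermediate lifetime would leave structured residuals. Blank droplets contain no probe and cannot correct this. The duplex is already bright and has a longer paired region, so a similar disturbance would change its decay much less.

I expect the annealed standard to fit close to fully duplex, while the unreacted standard risks appearing partly annealed, perhaps increasingly along the channel, which would mimic kinetics. I consider this more likely than not, though its size is uncertain. Hold the launch until both standards have been measured in droplets at every observation position, and if the hairpin shifts, switch to a PEG-based fluorosurfactant and recalibrate in droplets.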